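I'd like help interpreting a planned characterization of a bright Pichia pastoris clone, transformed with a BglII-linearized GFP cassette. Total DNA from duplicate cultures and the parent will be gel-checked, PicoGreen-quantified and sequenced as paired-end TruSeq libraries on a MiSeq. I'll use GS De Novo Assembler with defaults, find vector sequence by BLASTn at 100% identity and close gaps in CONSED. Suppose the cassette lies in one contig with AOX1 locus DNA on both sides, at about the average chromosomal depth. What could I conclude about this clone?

Brightness raises the possibility of a tandem array, which a short-read assembler could collapse into one apparent cassette. Collapse does not remove the reads, however. Two copies would give roughly twice the chromosomal depth over GFP and the marker, and larger arrays would give more. An array would also tend to break the contig and produce reads joining one cassette to the next. To conceal even a second copy, coverage bias would have to halve representation across the cassette in both cultures, which is unlikely for sequence of ordinary composition. Depth should be read over cassette-specific sequence, since any promoter, terminator or marker shared with the host can collect native reads.

The other concern is that an AOX1-targeting cassette carries its own AOX1 homology arms, so flanks consisting only of those arms would not establish its location. An ectopic insertion would leave the native locus intact, making the arms repeats at which assembly would tend to stop. Continuous assembly into the locus on both sides favours correct targeting, and this is readily confirmed by seeing that the contig continues past the vector's ends into neighbouring chromosomal sequence, with consistent read pairs.

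The supported conclusion is that the clone carries a single GFP cassette at AOX1. Because BglII digestion of the usual vectors releases a fragment designed for double crossover, the likeliest event is replacement of the AOX1 coding region, giving a slow methanol utilization (MutS) phenotype. Absence of AOX1 coding reads in the clone, with normal coverage in the parent, would confirm replacement, as would slow growth on methanol. Mapping the existing reads to the whole plasmid would also reveal any backbone fragments missed by the strict BLASTn filter. The brightness is compatible with one well-expressed copy and should not be attributed to gene amplification.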